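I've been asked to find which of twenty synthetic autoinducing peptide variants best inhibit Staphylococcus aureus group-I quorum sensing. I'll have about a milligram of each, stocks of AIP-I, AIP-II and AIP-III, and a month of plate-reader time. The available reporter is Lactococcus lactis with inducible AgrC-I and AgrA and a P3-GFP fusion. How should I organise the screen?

The answer is wanted for one bacterium, but I'll be measuring in another. Copying a pathway's genes doesn't copy its surroundings or its expression levels, and both its resting output and its reaction to a given ligand can shift.

I know this matters in Bacillus subtilis. There, AIP-III alone drives AgrC-I to some 70% of the cognate response, despite inhibiting it natively, and basal AgrA activity can squeeze the window to around twofold. With the reversal unexplained, I can't predict whether Lactococcus will share it. Still, it affects native AIPs and their close analogues, which is just what I have. If I dropped everything that lit up the reporter, I might lose my best inhibitors.

So I'll treat both the direction and the strength of each response as provisional. The first plate will have uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. High background will mean trying an AgrA-only strain and less inducer. AIP-II and AIP-III, each alone, should tell me whether known inhibitors activate this host.

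Then all twenty get tested alone and against AIP-I, apparent activators included. I'll scale activation from vehicle as zero to cognate as one, keep negative values, and rank by dose–response curves. The leaders, and anything that raises signal alone but lowers it in competition, go into an S. aureus reporter before I name any winners.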